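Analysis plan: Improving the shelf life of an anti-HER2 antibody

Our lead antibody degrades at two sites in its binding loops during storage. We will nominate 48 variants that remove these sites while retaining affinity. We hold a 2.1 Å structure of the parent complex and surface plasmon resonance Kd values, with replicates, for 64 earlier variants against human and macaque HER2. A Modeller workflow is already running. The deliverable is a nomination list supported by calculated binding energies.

The nominations depend on a trustworthy ranking, so our primary analysis will select a model builder and a score jointly. Comparing scores only on the existing workflow could eliminate a good score because of the structures it was given. A close template, minimization, repair and averaging can all leave a builder's systematic errors in place.

1. We will convert affinities using ΔG = RT ln Kd and reserve 16 variants for confirmation.
2. We will generate 20 models of the parent and each variant, per antigen, in both Modeller and Rosetta. The template and subsequent minimization will be identical, so that differences can be assigned to the builder.
3. Both ensembles will receive FoldX, MM-GBSA and two statistical potentials, each with its usual preparation. We will correlate per-variant mean scores with ΔG.
4. We will plot correlation against ensemble size, bootstrapping models for error bars, and build more if it has not leveled off. Pairwise heavy-atom RMSD will describe each ensemble's diversity.
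5. Human and macaque results will be examined separately before pooling, since antigen-dependent score offsets can even reverse a pooled trend.
6. To estimate the limit imposed by assay noise, we will repeatedly correlate two copies of the ΔG values, each given independent Gaussian error of the size seen in our replicates.
7. We will compare builder–score pairs by bootstrapping over variants and test the winner on the reserved set. No score will be rejected on one builder's models.

The builder may change a correlation as much as twofold, but support for that is limited, and step 7 will show what holds here. Molecular dynamics and refitted energy weights are deferred because they demand more without assuring a better ranking.

The confirmed pair will rank the replacements. We will spread the 48 nominations across different substitutions to allow for frequent individual errors. Any variant suspected of changing the binding orientation will be referred for docking.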